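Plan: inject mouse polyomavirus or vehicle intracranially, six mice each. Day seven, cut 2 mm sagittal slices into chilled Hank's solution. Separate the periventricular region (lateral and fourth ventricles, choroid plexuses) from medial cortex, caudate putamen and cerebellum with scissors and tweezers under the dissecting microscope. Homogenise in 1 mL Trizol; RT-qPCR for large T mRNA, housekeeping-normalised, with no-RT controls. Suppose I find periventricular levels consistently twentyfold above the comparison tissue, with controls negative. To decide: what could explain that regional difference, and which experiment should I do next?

Let's follow a virion from the needle. If it reaches cerebrospinal fluid, it can travel through the ventricles within minutes to hours, meeting ependyma and choroid plexus, whereas in parenchyma a 45 nm particle barely moves through the narrow extracellular spaces. Over seven days we have time for several rounds of infection, with progeny from the lining shed back into that same fluid.

Now we take the infected cell through dissection. It loses its blood supply, is chilled, and waits perhaps tens of minutes before Trizol. Cold slows both transcription and decay, and an intact cell protects its RNA. A twentyfold artefact would need over four extra half-lives of viral message loss in the comparison tissue, relative to the housekeeping transcript, which is implausible in the same cold buffer.

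Could our scissors leave that cell in the wrong tube? The ependyma is one cell thick and borders the caudate putamen, so some will go astray. But losing infected lining lowers the periventricular signal, and carrying it across raises the comparison signal. Both shrink the contrast, as does including uninfected tissue beneath the lining. They blur the exact ratio without explaining the enrichment.

So we can read this as real concentration of viral early transcription around the ventricles, most likely in ependyma and possibly choroid plexus. It could reflect greater exposure, greater permissiveness or slower clearance, and a homogenate cannot distinguish more infected cells from more transcript per cell. Next we should section perfusion-fixed day-seven brains, including vehicle controls, and detect large T RNA or protein alongside FoxJ1 for ependyma, transthyretin for choroid plexus and GFAP for astrocytes, adding VP1 for late infection. Including the needle track and a day-two group will help show whether infection starts where the inoculum lands or becomes concentrated in the lining later.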